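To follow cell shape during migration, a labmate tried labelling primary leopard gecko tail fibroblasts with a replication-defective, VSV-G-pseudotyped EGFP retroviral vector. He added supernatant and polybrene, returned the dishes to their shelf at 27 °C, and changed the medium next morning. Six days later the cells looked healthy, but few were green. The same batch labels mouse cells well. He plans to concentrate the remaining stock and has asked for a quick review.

He should test a warmer infection before using up the stock. By putting the dishes back on their shelf, he let the gecko cells' growth temperature set the working temperature of a mammalian vector. Such vectors can perform much worse in the cool. Temperature-sensitive vector enzymes are a plausible, though untested, reason. Adding particles leaves that obstacle in place, and adding polybrene risks toxicity.

Sea turtle fibroblasts can tolerate 12–20 hours at 37 °C, which can bring delivery to something like one cell in three. Support for this is slim and may not carry over to geckos, so he needs a small pilot at biosafety level 2.

First, he should grow three six-well plates at 27 °C until they are about 40% confluent. On each plate, two wells receive 2 mL of a 1:1 mixture of filtered supernatant and complete medium, containing 4–8 µg/mL polybrene. Two receive medium with polybrene, and two receive medium alone. These controls show whether any damage comes from the reagent or the heat.

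Next, he should place one plate at 27 °C, one at 30 °C and one at 37 °C, all in humidified 5% CO₂ for 16 hours. Vector batch and dose must match throughout. Afterwards, every well gets 2 mL of fresh medium and every plate returns to 27 °C for good.

He should count green cells after about three days and again after five to seven, allowing for slow division. The best condition is the one with the largest number of viable green cells that start multiplying again, since a high percentage among a few survivors is of little use. If the warmest plate suffers, he can shorten its exposure or settle for 30 °C.

Finally, he should check the labelled cells' morphology and karyotype against the original culture. Concentrating the vector makes sense only if delivery remains inadequate.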